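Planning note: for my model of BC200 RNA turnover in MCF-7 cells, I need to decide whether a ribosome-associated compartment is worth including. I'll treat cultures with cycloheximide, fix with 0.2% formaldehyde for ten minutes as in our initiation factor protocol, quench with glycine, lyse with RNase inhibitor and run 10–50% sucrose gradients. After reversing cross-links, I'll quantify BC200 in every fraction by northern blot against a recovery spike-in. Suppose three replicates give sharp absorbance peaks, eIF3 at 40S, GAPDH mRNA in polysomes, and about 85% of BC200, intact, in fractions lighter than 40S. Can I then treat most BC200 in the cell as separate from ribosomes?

Your controls would dispose of several worries. Intact BC200 and the recovery spike-in argue against degradation or uneven extraction creating the light pool, while sharp peaks and polysomal GAPDH exclude wholesale ribosome breakdown. A free particle built on a 200-nucleotide RNA should sediment well behind 40S, so resolution is adequate too.

The harder step is from the gradient back to the cell. Cytoplasmic ribosomes are present at roughly micromolar concentration, enough to keep a partner with micromolar affinity substantially bound even if each encounter lasts a second or less. Lysis dilutes them by tens to hundreds of times, and centrifugation then separates the partners for hours. Any such complex would survive only if it had been cross-linked.

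Ten minutes in 0.2% formaldehyde is deliberately mild, and capture depends on suitable groups lying close together at each interface. If BC200 is attached through proteins such as PABP or eIF4A, several links may be needed. I don't know the efficiency, but your conclusion turns on it. With complete capture, 15% in the heavier fractions means at most 15% bound. With 25% capture, the same profile could come from cells in which 60% was bound.

Finding eIF3 at 40S cannot distinguish these cases, because it makes extensive contacts with the subunit and can remain partly bound even without fixation. Nor can replication, since the same loss would recur each time.

I would therefore run a formaldehyde series, from none to about 1%, tracking BC200 in the clarification pellet as well as the gradient so that insoluble complexes are counted. A heavy share that levels off well below half would support dropping the compartment, whereas a continuing rise would leave it open, since stronger fixation also captures bystanders.

On the proposed result alone, there is a real risk that much of the light BC200 left ribosomes after lysis, so keep the compartment for now, with its occupancy undetermined.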